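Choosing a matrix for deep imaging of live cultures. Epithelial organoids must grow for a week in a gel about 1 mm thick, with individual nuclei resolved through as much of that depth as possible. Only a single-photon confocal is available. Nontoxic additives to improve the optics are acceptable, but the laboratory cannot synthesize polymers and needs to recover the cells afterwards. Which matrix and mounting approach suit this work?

I'd use phenol red-free Matrigel or BME, which supports organoids, scatters little and dissolves for recovery.

1. Cast 70 to 80% matrix on #1.5 glass inside a 1 mm spacer, and set it before adding any optical additive.
2. Several hours before imaging, add medium containing about 20% iodixanol, kept isotonic. Test 10 to 30% for clarity and growth.
3. Use a far-red nuclear label and a long working distance silicone or water objective, adjusting the collar at depth.
4. Recover with cold cell recovery solution for 30 to 60 minutes.

Expect a few hundred micrometres through gel, but only around 100 through dense tissue, so seed sparsely and near the glass. If you need a defined matrix, try a commercial dissolvable PEG or dextran gel, validating growth first.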